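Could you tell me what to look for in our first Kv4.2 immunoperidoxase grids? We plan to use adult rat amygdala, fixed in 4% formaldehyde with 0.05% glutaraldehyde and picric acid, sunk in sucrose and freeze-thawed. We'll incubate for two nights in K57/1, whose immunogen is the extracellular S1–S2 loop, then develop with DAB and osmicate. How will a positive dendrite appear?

Poor penetration is the common worry, but your freeze-thaw step is there to let the reagents in. The less obvious difficulty is that you need to recognize a positive compartment, knowing only what was used for immunization. Where an antibody ends up in fixed tissue is a separate fact, and when the two conflict, people tend to trust the datasheet and distrust the specimen.

An outer loop would have you hunting for deposit in the clefts around pale dendrites. Finding little, you might call the run a failure, or dilute the antibody until the real signal had gone.

Look for dark product inside the dendrites. With your fixation, K57/1 labels the cytoplasmic side of the membrane. DAB product does spread, but immunogold and freeze-fracture labeling indicate the same side. Why this happens hasn't been established, and it rests on limited, descriptive evidence for this one antibody.

On your first grids, record deposit both within and around the profiles. Stain companion sections with an antibody to the intracellular C-terminus, which should give the same distribution. Add a few with silver-enhanced gold, where particles should line the inner surface of extrasynaptic membranes. Finally, put wild-type and knockout mouse tissue through the identical protocol. If the internal deposit disappears in the knockout, make it your criterion for a positive dendrite.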